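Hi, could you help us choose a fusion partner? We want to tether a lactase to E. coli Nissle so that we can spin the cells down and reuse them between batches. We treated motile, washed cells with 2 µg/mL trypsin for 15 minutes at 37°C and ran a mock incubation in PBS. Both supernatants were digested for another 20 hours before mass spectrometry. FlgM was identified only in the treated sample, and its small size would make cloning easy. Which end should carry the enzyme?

Soluble exported proteins can turn up exclusively in the trypsin-treated supernatant without being anchored to the cell. Secretion need not cancel against a mock, even a thoroughly digested one. Trypsin might stimulate export by damaging flagella, free loosely associated protein, or make peptides that survive handling better than intact protein. Nobody has settled which, and applying the sparse Salmonella evidence to Nissle is an inference.

FlgM is a known soluble export substrate, so a fusion at either end could leave with the liquid you discard. I would proceed this way.

First, group all identifications by known location as anchored, secreted or cytoplasmic, and only then compare treated with mock. Enter FlgM as a secreted protein with protease-dependent recovery.

Second, examine EF-Tu and ribosomal proteins in each sample so that leakage does not supply false candidates.

Third, select a partner with an established outer membrane anchor.

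Finally, test the fusion without trypsin. Measure lactase activity in washed cells and in their supernatant over several reuse cycles, and confirm exposure by staining intact cells.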